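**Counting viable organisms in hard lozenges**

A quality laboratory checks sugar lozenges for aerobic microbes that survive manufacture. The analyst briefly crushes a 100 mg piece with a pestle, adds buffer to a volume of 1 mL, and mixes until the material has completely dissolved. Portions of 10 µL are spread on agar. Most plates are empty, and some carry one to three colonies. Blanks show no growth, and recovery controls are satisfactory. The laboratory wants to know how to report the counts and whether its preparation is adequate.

Counts like these arise in two stages: organisms pass from the solid into the liquid, and a small portion of that liquid reaches the agar. With an insoluble specimen such as a kidney stone, the first stage can fail. Cells remain inside coarse fragments, and when counts are low, the loss can turn a positive into a negative. Brief bead beating is then preferable to a quick hand grind.

The lozenge, however, dissolves completely. No fragments remain to hold organisms back, so finer crushing has nothing further to release. The existing preparation should be kept.

Mix well, plate, and count as usual. Multiply colonies by 100 to obtain CFU/mL, then divide by the 0.1 g of lozenge in that milliliter. Each colony thus represents 1,000 CFU/g, and an empty plate is reported as less than 1,000 CFU/g. Counts of one to three colonies should be marked as estimates because chance sampling makes them imprecise. If the product specification requires a lower limit, plate a larger volume or filter the solution.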